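Lead-bearing ions can be used to detect chlorine in a mass spectrometer. Add phosphorus, and those ions dwindle more than the chlorine signal does, probably because the lead phosphate ions that form still react. Divide by the depleted ions, and you report too much chlorine.

Now consider a protein blot. Biologists often express the phosphorylated form of the enzyme GSK3β as a fraction of its total. But the inhibitor CHIR99021 can reduce that total, for unknown reasons, so the fraction climbs without any extra phosphorylated protein. In both laboratories, the conditions being studied have moved the yardstick.

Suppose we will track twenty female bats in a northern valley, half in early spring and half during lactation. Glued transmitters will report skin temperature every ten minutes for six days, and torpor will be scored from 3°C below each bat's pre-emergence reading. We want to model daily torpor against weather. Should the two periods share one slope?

Before choosing a model, find the yardstick. It is the pre-emergence reading, and cold weather can depress it just as phosphorus depletes the ions and the drug depletes the enzyme. Spring bats may remain cold for days and never register warm skin before leaving. Because we count time below a cutoff, our error runs downward: we lose torpor, mostly in spring. The slopes could then differ, or agree, because of our scoring.

So settle the cutoffs first. Switching to the mode won't do, since a mostly torpid bat has a torpid mode. Take all six days of readings for each animal, find the 80th percentile and subtract 3°C. A percentile of 35°C gives 32°C. These numbers are a practical convention, and the new anchor still comes from the bat, so plot it on each trace. Unless more than about a fifth of the readings are warm, it fails too. Treat durations from such bats as lower bounds, and test your slopes both with and without them.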